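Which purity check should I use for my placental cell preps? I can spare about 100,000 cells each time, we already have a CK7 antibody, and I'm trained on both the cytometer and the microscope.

I'd use flow cytometry for intracellular CK7, ideally with vimentin, assuming you're after trophoblast. Your 100,000 cells are enough, and it gives you an objective percentage from thousands of cells on the day of isolation. Check that your antibody works in flow, and titrate it once on BeWo or JEG-3 cells.

1. Take the sample before plating, stain with a fixable viability dye in protein-free PBS, and wash.
2. Fix in 2 to 4% paraformaldehyde for 15 minutes. Permeabilise with 0.1% saponin in PBS with 1% BSA, and add Fc block, since placental macrophages bind antibodies.
3. Split the cells between CK7 and a matched isotype control, and stain for 30 minutes. Add a fluorescent secondary if needed, keeping saponin in the antibody steps and washes.
4. Collect 5,000 to 10,000 live singlets per sample. Keep the scatter gate generous, because excluding small leukocytes flatters the purity.

At least 90% CK7-positive is a common acceptance threshold, and I'd aim for 95% for expression or cytokine work. If you buy one more antibody, make it vimentin, which reveals most stromal cells and leukocytes. Stain both in the same tube and score CK7-positive, vimentin-negative cells, since CK7 alone also counts double-positive cells of uncertain identity. These can dominate the first trypsin digests of early-gestation rhesus villi, though your tissue may differ. Fibroblasts make a useful CK7-negative, vimentin-positive control.

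The main practical risk is losing cells during washes. Use a V-bottom plate, spin fixed cells at about 600 to 800 g for five minutes, and set compensation with beads or a cell line.

Microscopy is better if your antibody performs poorly in flow, the cells are clumpy, or you want to check cultures that have already fused. Put 20,000 to 30,000 cells on each cytospin or small chamber, stain for CK7 (and vimentin if you have it) with DAPI, and include a no-primary control. Score at least 300 nuclei in fields chosen using DAPI alone.

CK7 labels both villous and extravillous trophoblast, so add HLA-G if that distinction matters. For your first few preps, I'd also stain a coverslip at the experimental endpoint, since a few fibroblasts can multiply while the trophoblasts don't.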